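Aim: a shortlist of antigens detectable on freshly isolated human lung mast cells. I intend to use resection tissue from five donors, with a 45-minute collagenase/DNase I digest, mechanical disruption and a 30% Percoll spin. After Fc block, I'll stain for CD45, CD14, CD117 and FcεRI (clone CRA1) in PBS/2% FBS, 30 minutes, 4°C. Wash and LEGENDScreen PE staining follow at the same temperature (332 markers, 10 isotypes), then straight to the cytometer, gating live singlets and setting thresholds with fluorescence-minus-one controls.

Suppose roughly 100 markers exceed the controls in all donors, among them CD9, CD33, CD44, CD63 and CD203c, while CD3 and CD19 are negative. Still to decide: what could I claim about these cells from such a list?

Antibody screens of this kind work most simply on blood cells and cell lines, which are already in suspension and usually have modest backgrounds. Lung mast cells differ in both respects, so it is worth asking how much each difference matters for your aim.

They are granular, autofluorescent and carry Fc receptors, which could make negative wells look positive. However, your fluorescence-minus-one controls contain the same autofluorescence, while the Fc block and isotypes address nonspecific binding. General stickiness strong enough to create 100 hits should also lift CD3 and CD19, and it hasn't. This concern is therefore limited to individual markers just above threshold.

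The cells must also be released from tissue. Collagenase preparations can clip sensitive epitopes, and warm digestion and disruption can bring some CD63 and CD203c to the surface. Clipping would mainly shorten your list, and both of those markers can be detected on mast cells without deliberate stimulation, so their presence alone doesn't indicate activation. CRA1 could in principle cross-link FcεRI, but staining and washing at 4°C, followed by prompt acquisition, leave little opportunity for degranulation. Any change during isolation would matter for a claim about undisturbed lung, whereas your stated aim already concerns isolated cells.

You can claim that roughly 100 antigens were detectable by surface staining on freshly isolated lung mast cells from all five resection donors under this protocol. CD9, CD33, CD44, CD63 and CD203c, with negative CD3 and CD19, fit that identity well. Report each marker's intensity relative to its control so that readers can distinguish strong hits from marginal ones. The list doesn't establish mast cell specificity, expression levels in intact tissue or the absence of undetected antigens, but it is the shortlist you set out to obtain.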